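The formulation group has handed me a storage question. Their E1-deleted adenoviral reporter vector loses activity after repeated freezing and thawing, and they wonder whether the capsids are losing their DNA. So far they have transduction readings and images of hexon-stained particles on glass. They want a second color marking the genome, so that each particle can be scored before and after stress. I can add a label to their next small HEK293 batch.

Most people would feed the culture EdC and detect it by copper click. In HEK293 cells, though, EdC fails to label adenoviral DNA usefully, so I would expect even intact particles to look empty. Heating the capsids open could not expose a label that never went in.

I will use 5-vinyl-2′-deoxyuridine (VdU) at 50 µM, once a coverslip test shows that it labels replication compartments in their cells. It goes in at 4 hours after infection and stays until harvest, since late-made DNA is packaged preferentially.

After purification and freeze-thaw treatment, I will bind the particles to polylysine, fix, quench, and stain hexon in far-red. Detection needs fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C, with no heat opening. I cannot substitute an everyday tetrazine dye, because intercalation is what makes this reaction fast enough.

My readout is click-positive hexon spots divided by all hexon spots, thresholded on identically stained unlabeled particles. Labeling may be incomplete, so I must judge any loss against an unstressed aliquot of the same batch.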